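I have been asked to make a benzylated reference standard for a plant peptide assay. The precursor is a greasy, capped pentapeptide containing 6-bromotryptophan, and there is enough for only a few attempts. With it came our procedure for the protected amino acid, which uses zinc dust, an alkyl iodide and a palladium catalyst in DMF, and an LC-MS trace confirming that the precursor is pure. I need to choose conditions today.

If I copied that procedure and it failed, I might wrongly call the peptide unreactive. Greasy peptides can dissolve poorly in DMF, then stall and shed bromine, and heat or extra reagents are unreliable cures. So I will check dissolution first and, if solids remain, use anhydrous 3:2 DMF/DMSO. Negishi coupling tolerates DMSO, though a DMF-rich blend tends to beat DMSO alone. The ratio has little testing behind it, so I will also try 3:1 on a small portion, comparing product and debrominated peptide separately by LC-MS.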